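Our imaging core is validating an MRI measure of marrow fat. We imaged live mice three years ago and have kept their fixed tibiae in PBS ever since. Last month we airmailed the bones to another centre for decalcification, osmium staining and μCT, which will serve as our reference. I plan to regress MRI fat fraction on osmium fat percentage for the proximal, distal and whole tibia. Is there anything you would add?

Your two instruments may not have seen the same marrow. MRI saw it in life, whereas a stored and flown tibia may have lost some through a ruptured proximal cortex. The reference would then read low and make MRI appear to overestimate fat. Percentages share this error because the vacated space stays in the denominator. Good distal agreement would not clear a bone, since that region is generally spared.

Ask someone who has not seen the MRI values to review all cross-sections before contouring, using contrast that reveals the cortex. They should flag split walls with lost or extruding marrow, ignoring narrow vascular canals and mere lack of stain.

Apply a common threshold, divide the bones at the tibia-fibula junction, and compare flagged with intact specimens from comparable mice. Expect a proximal and total shortfall with little distal difference. Fit the proximal and whole-tibia regressions to intact specimens only, and plot flagged ones separately. Include their undamaged distal regions if the comparison supports it.

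Evidence about the cause is thin, and no correction factor exists. For future validation, scan promptly and before shipping.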